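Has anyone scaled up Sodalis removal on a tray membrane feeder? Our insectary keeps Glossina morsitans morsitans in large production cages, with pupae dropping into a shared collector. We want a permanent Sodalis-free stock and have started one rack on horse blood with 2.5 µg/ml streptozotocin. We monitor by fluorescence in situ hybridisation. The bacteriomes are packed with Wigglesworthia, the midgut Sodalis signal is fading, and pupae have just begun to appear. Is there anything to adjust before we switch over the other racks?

Yes, change the concentration. Even 2.5 µg/ml lies within the range, extending to 20 µg/ml, in which females deposit once at most and then stop with atrophied ovaries. Wigglesworthia remains at its usual density, so your bacteriomes will look healthy while the collector empties. The likely explanation is that the drug injures the fly itself, although the mechanism is unsettled. The pupae appearing now may be all that those females produce, so hold on to them.

For the next rack, mix the blood at 0.5 µg/ml, which is 0.5 mg per litre. Offer it at every feed from emergence, about every second day. Mate the females when they are three to four days old and leave them on medicated blood while they breed. Given continuously, that amount yields cleared offspring without sacrificing fecundity.

Stock each cage with females of one age and give it its own collector. In a shared collector, first larvae from young females can conceal the fact that older ones have stopped. For each cycle, work out larvae per living female and set it beside the figure for an untreated cage. Wait until at least the second cycle holds up before expanding, especially as the dose has only been established in one colony. Should output cease, examine the ovaries and quantify Wigglesworthia to help separate drug injury from loss of the symbiont.

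Store all pupae by cycle, and choose founders by testing the offspring. Microscopy can miss a light infection, so use qPCR for the single-copy Sodalis exochitinase gene together with microaerophilic culture, running untreated flies as positives. Also divide Wigglesworthia and Wolbachia genome copies by host genome copies and compare with age-matched untreated flies.

Finally, breed the cleared cohorts together on unmedicated blood, check that the next generation is negative, and sample the stock every two weeks.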